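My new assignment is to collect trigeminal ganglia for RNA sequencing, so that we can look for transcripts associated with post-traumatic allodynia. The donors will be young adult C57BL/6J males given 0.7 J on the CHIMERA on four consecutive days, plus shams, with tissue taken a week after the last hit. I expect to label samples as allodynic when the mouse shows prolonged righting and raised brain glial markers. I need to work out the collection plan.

My labels could be wrong before sequencing even starts. Righting time and glial markers both increase whether the piston hits bregma or about 5 mm forward, but only the bregma hits produce clear periorbital allodynia at day six. I could end up profiling mice with sham-like thresholds. Ganglion Egr1 wouldn't rescue the labels, because it reports injury. So I'll align heads by external landmarks, aim at bregma and confirm contact with an inked piston. I'll add blinded von Frey testing on day six, and send tissue as allodynic only after thresholds prove lower than sham.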